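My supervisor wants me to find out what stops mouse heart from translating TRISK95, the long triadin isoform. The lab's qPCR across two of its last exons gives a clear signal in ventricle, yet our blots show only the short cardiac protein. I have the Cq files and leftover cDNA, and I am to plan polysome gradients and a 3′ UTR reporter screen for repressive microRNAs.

Ordinarily I would accept the qPCR and hunt for a repressor, but there may be little long mRNA to repress. The internal Trdn-as promoter also makes a non-coding sense RNA, with an unannotated first exon spliced onto the very exons we amplify. I will first retest the cDNA with a forward primer upstream of that promoter, from shared exon 8 into skeletal-specific exons 9–10, checking the numbering against our annotation. If, relative to skeletal muscle, this signal falls far below the distal one, I will pursue 5′ RACE before any screen.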